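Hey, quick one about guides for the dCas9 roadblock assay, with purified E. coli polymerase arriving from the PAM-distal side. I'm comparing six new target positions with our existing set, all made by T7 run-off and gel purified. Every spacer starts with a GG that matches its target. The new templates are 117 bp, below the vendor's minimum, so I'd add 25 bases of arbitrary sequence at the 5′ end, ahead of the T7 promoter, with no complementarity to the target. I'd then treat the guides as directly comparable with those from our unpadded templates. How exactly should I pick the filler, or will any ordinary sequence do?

The first thing I need to settle is whether the filler ends up in the guide. T7 polymerase starts at the G immediately after its 17-base promoter, so sequence ahead of that promoter is not part of the run-off transcript. With the downstream end unchanged, padded and unpadded templates encode the same RNA. The matching GG also means there are no unpaired 5′ bases at the PAM-distal end, where the E. coli polymerase first meets the R-loop.

Could the extra DNA change what happens during transcription? A 117 bp template presumably has its promoter right at the end, and some flanking duplex may help the enzyme bind and raise the yield. As RNA accumulates, T7 polymerase can rebind it and extend its 3′ end, so a more productive reaction might make more overlong products. But both sets are gel purified, which removes substantially extended species, and any remaining one- or two-base additions sit at the scaffold's tail, far from the collision. Yield itself stops mattering once the guides are loaded at equal concentration.

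Next I wonder whether the filler could act in the roadblock assay, perhaps by binding dCas9 or drawing off polymerase. That would require appreciable template carryover, which the gel makes unlikely, and the filler has no complementarity to the target anyway. The six positions may well block differently, but that would reflect the spacers and sites being compared.

I'm confident that any ordinary sequence will do. Pick 25 bases of roughly 40 to 60% GC, without long single-base runs, obvious hairpins or a second promoter, and use the same filler for all six. Go ahead as usual and treat the guides as directly comparable.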